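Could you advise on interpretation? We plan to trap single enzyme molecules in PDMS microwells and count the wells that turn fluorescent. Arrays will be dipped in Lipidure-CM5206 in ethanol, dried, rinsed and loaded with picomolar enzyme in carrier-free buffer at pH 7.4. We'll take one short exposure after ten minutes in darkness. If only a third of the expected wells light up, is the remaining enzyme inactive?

Photobleaching would be most people's first thought, but one short exposure makes it negligible. Look instead at the blocking layer, which arrives in a solvent that barely opens up the underlying solid. A deposit made that way is probably loosely held and may leave the surface available for binding.

Your enzyme could then stick during loading, or unfold on the well walls. You would undercount, and blame the preparation. That remains a suspicion for your arrays, but in PDMS channels this MPC polymer, applied from ethanol, can block albumin little better than no treatment.

Try 0.5 wt% in 1:9 (v/v) ethanol/chloroform. That coating tolerates ethanol washes and heat sterilisation, probably because swelling embeds the polymer. Treat a spare array briefly in a hood, dry it to constant mass, and confirm that the wells regain their dimensions. Then load one enzyme dilution into bare, ethanol-coated and ethanol/chloroform-coated arrays. Higher counts in the last would implicate the walls, so make that comparison before quoting an inactive fraction.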